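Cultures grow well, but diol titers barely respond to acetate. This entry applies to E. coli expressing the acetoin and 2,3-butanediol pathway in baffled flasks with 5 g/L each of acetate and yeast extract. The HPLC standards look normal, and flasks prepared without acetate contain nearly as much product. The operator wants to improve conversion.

Believe the control. The extract is probably supplying most of the product, and correcting the numbers will not change that.

Switch to well-buffered defined medium with trace metals and vitamins. Keep acetate at 5 g/L, and give 0.88 g/L aspartate at inoculation only, to get growth started. Where available, use a strain deleted for ldhA and adhE, however well the flasks are aerated.

To verify recovery, divide the difference in total diols between acetate and acetate-free flasks by the acetate consumed. Expect roughly 0.05 g/g, and adjust aspartate for your strain.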